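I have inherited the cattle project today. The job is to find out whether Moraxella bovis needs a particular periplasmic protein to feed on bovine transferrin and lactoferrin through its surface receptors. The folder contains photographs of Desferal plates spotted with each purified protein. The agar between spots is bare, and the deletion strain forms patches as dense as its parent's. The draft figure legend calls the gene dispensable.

Before I accept that legend, I need to know whether cells without a receptor would form those patches too. Bare agar only tells me that the medium supplies too little iron. At the spot, transferrin probably sheds some that other transporters collect, even after purification. That explanation is inferred, but I can test for the unwanted growth directly.

I will obtain a receptor-null strain for each protein and plate them alongside the parent at 10, 20, 30, 40 and 50 µg/ml Desferal. Each plate gets 5 µl spots of iron-loaded protein at 50 mg/ml, plus buffer and non-host transferrin. A concentration qualifies only if the parent thrives and the matching null does not grow. Lactoferrin grips iron more tightly, so it gets its own range, and I cannot borrow either range from M. catarrhalis.

Then I will retest our deletion at the bottom and top of both ranges. Normal growth throughout would support the legend. Failure only at the top would suggest a supporting role, which I would check with complementation and double mutants.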